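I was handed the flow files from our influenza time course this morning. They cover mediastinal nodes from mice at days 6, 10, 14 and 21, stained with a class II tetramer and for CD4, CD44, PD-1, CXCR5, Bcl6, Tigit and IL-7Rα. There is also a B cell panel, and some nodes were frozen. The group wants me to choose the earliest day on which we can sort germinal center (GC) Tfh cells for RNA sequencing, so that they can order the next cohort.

My choice decides which cells get sequenced. I could take the first day with plenty of PD-1^hi CXCR5^hi Bcl6-positive events, but that gate fills before GCs form. Its early occupants have only intermediate Bcl6, so we would be putting a GC-Tfh label on an earlier stage's transcriptome. Above all, I need evidence of GCs and the amount of Bcl6 per cell.

First, I'll count GC B cells for each day and stain the frozen nodes for GL7+ IgD-negative areas. I expect GCs to begin after day 7 and peak near day 14.

Next, I'll divide tetramer-positive CD44^hi CD4+ cells into CXCR5-negative, intermediate and high gates, with the same boundaries throughout. I'll export Bcl6 mean fluorescence intensity (MFI) for these and for naive cells, since both stages would score as positive.

Then I'll calculate (high MFI − naive MFI) / (intermediate MFI − naive MFI) for each mouse, keeping the raw values alongside because the denominator can move. Day 6 should give about 1, and the GC peak well above 1. Dendritic cell priming only takes Bcl6 partway, and the rest requires B cells.

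A day qualifies only if GCs are present and high-gate Bcl6 clearly exceeds the intermediate level. The frequency of qualifying cells should also track GC B cells.

For the later samples, I'll split the intermediate gate into Tigit+ IL-7Rα-negative cells, which lean toward GC-Tfh, and Tigit-negative IL-7Rα+ cells, which lean toward memory. Bcl6 should climb from Tigit-negative to Tigit+ to GC-Tfh. Around day 7, nearly all responders express Tigit, so it won't help there.

I'll pencil in day 14. Findings differ between labs, so our own files must confirm the rise and its size before anyone orders mice.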